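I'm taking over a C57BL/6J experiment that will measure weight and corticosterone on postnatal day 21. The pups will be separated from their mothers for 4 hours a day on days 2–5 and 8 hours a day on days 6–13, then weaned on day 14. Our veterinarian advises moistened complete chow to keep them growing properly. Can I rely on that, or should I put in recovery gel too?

Yes, I can rely on it. With this strain and schedule, moistened complete chow keeps day 21 weight near that of dam-reared pups, and I don't need gel to protect it. Chow also leaves corticosterone near control levels. It is gel alone that lowers weight and raises the hormone, so I should expect little or no rise and take no sample size from gel results.

I'll write the product, formulation, amount, feeding window and chow access into the treatment description, and give every early-weaned litter moistened PicoLab 5058 from day 14.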